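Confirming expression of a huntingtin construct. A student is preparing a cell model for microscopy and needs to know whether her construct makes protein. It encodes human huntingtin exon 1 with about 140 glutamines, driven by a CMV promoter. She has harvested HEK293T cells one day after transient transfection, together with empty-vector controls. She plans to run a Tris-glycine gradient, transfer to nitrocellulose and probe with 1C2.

Antibody choice needs special care when this fragment is blotted directly at endogenous levels, as in knock-in brain. There, 1C2 can give a false negative, and mEM48 is preferred for revealing both soluble and aggregated protein. This student, however, is expressing a plasmid from a strong promoter. Overexpressed fragment is ordinarily detectable with 1C2, so she should proceed as planned.

She should load equal amounts of construct and empty-vector lysate, apply 1C2 at the supplier's recommended dilution, and begin with short exposures. Her usual nitrocellulose is suitable and avoids the fragment loss possible with PVDF.

The protein will migrate more slowly than its calculated mass suggests. Roughly 50 kDa is reasonable on her gel, although the same species can appear at roughly 100 kDa on Tris-acetate. A known exon 1 sample of equivalent repeat length settles the position. It also lets her check her own reagents, which is sensible because reports on their performance vary. A matching band that is missing from the empty-vector lane confirms expression.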